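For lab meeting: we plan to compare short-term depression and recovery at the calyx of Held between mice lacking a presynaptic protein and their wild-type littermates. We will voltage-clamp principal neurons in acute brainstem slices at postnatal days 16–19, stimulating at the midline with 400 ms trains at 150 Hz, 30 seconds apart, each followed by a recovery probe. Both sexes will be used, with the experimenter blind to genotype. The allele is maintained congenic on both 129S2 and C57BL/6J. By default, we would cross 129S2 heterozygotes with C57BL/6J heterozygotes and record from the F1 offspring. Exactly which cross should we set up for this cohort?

The measurement is the size of each EPSC relative to the first in its train. Altered vesicle supply would change that ratio, but so would receptor desensitization, clamp error or axonal failure. Desensitization is much reduced by days 16–19, series resistance is routinely monitored and compensated, and failures are obvious at a synapse with one giant input. None of these favours a particular cross.

Inherited differences other than the deletion could also alter depression. In the proposed F1, however, every pup receives one 129S2 and one C57BL/6J copy of each autosome, so the background is uniform outside the congenic interval. The progressive hearing loss of C57BL/6J begins well after the recording age. Intercrossing the F1 would sacrifice this uniformity, while using either pure strain would expose its recessive peculiarities.

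The congenic interval itself is imperfectly matched. If the allele was made in 129 cells, for example, knockouts will be 129/129 near the locus and wild types 129/B6. Mimicking a phenotype would require a variant within that small fraction of the genome that appreciably alters transmission. This is the ordinary residual risk of congenic work, and a pure C57BL/6J cross would then enlarge the mismatch from one copy to two.

That leaves the direction of the cross, which determines maternal care, mitochondria, the strain of imprinted alleles and the sex chromosomes of sons. These are shared by knockout and wild-type littermates of the same sex, so they cannot create a genotype difference on their own. Imprinting of the target would complicate heterozygotes, which are not being compared. Direction can therefore follow husbandry, and C57BL/6J females are generally the more productive breeders.

The default carries little risk of a spurious phenotype. Cross heterozygous C57BL/6J females with heterozygous 129S2 males, and record as planned from the F1 knockouts and wild types, each expected to make up a quarter of the pups.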